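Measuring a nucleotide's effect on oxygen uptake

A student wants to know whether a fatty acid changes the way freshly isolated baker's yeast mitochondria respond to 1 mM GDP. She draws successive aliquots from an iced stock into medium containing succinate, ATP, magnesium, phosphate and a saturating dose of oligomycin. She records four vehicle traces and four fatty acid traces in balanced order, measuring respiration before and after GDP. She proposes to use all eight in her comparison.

Before pooling such traces, consider whether GDP can drive phosphorylation. When it can, through ADP made by nucleoside diphosphate kinase, fresh yeast mitochondria may more than double their respiration in the first run yet gain only about a quarter in subsequent runs. Balanced ordering cannot cancel that single large response, so it must be reported apart and a plateau established.

Here, however, every chamber contains oligomycin. ATP synthase is blocked, and any ADP formed cannot stimulate phosphorylating respiration. The response that shrinks after the first run is therefore absent, and the student's proposal is sound.

She should subtract each trace's baseline from its rate after GDP, average the four differences in each group, and report the difference between groups with its uncertainty. The first trace counts like any other, and her balanced order handles gradual aging. Under these conditions GDP may lower respiration by roughly 10–15%, so negative differences are no reason to discard data. Repeating the comparison with independent isolations will show whether any fatty acid effect is reproducible.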